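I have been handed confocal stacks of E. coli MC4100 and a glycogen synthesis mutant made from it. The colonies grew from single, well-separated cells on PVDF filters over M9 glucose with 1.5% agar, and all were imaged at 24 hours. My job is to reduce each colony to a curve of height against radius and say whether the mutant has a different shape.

MC4100 carries a defective *flhD* allele, so it makes no flagella. That matters because motile E. coli can move on a filter even over hard agar, producing lopsided, variable colonies that average badly. With a motile parent, I would want both strains rebuilt in a ΔfliC background. These cells already cannot swim, so the deletion would gain me nothing. I will use the stacks as they are, take the usual look at the outlines, average height around each center, and compare heights, diameters and local slopes across replicates.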